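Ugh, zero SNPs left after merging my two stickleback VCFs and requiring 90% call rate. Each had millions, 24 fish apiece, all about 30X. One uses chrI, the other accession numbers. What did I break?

Almost certainly it's the chromosome names. No sites matched, so every SNP is missing in half your fish and fails the 90% filter.

1. Compare contig lengths in the two headers. If they match, rename one file's chromosomes with bcftools annotate --rename-chrs, using the NCBI assembly report, then reindex and verify with bcftools norm -c e -f ref.fa.
2. If lengths differ, you have different assemblies. Remap one batch, or lift it over if you lack reads.

Even after renaming, SNPs listed in only one file will still fail, stripping out batch-specific variants. The proper fix is to call all 48 fish jointly from BAMs or gVCFs on one reference. Avoid --missing-to-ref, which invents genotypes. With only VCFs, shared SNPs will do for a rough PCA, but will bias diversity estimates.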